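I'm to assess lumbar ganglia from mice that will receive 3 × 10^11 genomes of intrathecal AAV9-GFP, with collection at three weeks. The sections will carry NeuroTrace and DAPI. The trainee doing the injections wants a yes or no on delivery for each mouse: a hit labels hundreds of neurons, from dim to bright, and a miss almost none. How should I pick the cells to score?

Outlining on NeuroTrace is the obvious choice, though it means finding cells by a signal that injury can erase. That loses the worst affected, as when cells dying of a fluorescent virus go dark and pass for uninfected.

It may well happen here. At this dose some very bright neurons lack NeuroTrace, and some neurons are replaced by satellite cell nodules. For a percentage or a safety claim, I'd search the GFP channel and score damage.

But could it turn a hit into a miss? Dropping some of the brightest still leaves plenty of positives, and it can't create any after a failed injection. I'll outline on NeuroTrace with GFP hidden, set one threshold from untransduced ganglia, and report yes or no.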